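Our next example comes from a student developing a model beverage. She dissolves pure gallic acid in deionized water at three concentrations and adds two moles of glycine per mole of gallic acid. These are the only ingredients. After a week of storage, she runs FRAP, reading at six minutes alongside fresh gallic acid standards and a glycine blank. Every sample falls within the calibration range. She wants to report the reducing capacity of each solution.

Can she use the calibration directly? Recall when that goes wrong. A small thiol, such as cysteine or glutathione, responds weakly in FRAP by itself, yet a twofold molar excess can roughly double a phenol's signal. We would then mask the thiol with mercury(II) to measure the phenol, or use CUPRAC for an additive total. But her amino acid is glycine, which has no thiol group, and nothing else in the flask supplies one. She should subtract the blank, read from the standard curve, multiply by the dilution factor and report gallic acid equivalents.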